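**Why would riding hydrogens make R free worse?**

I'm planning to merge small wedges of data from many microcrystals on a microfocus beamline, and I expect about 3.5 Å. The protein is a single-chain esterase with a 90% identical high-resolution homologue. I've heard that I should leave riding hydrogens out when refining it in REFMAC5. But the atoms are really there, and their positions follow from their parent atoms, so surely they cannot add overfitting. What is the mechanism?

**Best answer**

The mechanism is unsettled, but the direction is clear. When REFMAC5 refines single-chain proteins at worse than 3 Å, riding hydrogens usually push R free up by roughly half a percentage point. You are right that they introduce no refined parameters. It just doesn't follow that including them costs nothing, and leaving them out usually lowers R free whatever the cause. A small minority of structures benefit slightly from them, with no known way to pick those out beforehand. Since R free measures only the fit to withheld reflections, whether omission costs anything in clashes or geometry is a separate, open question.

For your merged esterase data, use MAKE HYDROGEN NO. Stay with automatic weighting too, as adjusting it yourself usually leaves R free a little higher. Start with the restraint sequence that most often comes out best: refine for 40 cycles with ProSMART restraints from your homologue, then drop those restraints and give the output a separate 20-cycle jelly-body run with RIDG DIST SIGM 0.01.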